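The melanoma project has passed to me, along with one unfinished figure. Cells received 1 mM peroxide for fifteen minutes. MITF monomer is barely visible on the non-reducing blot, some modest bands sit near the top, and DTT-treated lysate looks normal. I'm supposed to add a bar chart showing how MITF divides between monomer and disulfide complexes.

An empty-looking monomer position may still hold most of the MITF, undetectable until reduced. Reducing lysate can't reveal where it would have migrated, so I need a diagonal gel.

I'll separate thiol-blocked lysate without reductant, treat the excised lane with 500 mM DTT (65 °C, 15 minutes), rerun it at right angles, and blot. At monomer height, off-diagonal signal divided by total signal gives my approximate complex fraction. The masking explanation remains an inference, but comparing that fraction with the monomer loss will test it. The chart waits until then.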